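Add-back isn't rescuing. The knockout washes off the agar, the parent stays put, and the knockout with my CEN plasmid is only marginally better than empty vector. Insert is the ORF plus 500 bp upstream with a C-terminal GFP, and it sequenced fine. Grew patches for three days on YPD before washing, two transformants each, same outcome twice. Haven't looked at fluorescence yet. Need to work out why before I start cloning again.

My best bet is the construct, since a correct sequence doesn't guarantee a working protein. The suspects, in order, are these:

1. The GFP interferes with function. This is especially likely if the C-terminus carries a GPI anchor signal or prenylation site. The fix is an untagged copy.

2. Expression is too low. Invasion genes often have long promoters (about 3 kb for FLO11), so I may need the whole upstream intergenic region. I should also check that there's a terminator after GFP.

3. The plasmid is being lost on YPD. CEN loss usually weakens rescue rather than abolishing it, unless the insert slows growth. I can add the drug if it's a resistance marker, or otherwise integrate, since dropout medium itself changes invasion.

4. The phenotype comes from a second mutation or an effect on a neighboring gene. That would call for a fresh knockout or a less disruptive deletion, respectively.

Today I'll look at fluorescence in a selective culture and a YPD patch, alongside empty vector for autofluorescence. I'll also plate cells from a patch on YPD and replica plate to selection. If most colonies keep the marker, loss isn't the explanation.

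Mislocalized signal would point to the tag, although normal localization wouldn't clear it. No signal could just mean a scarce protein, so I'd follow up with an anti-GFP western. Mostly free GFP would suggest cleavage or degradation, and no band would suggest poor expression or instability.

Meanwhile, I'll repeat the wash with an independent knockout and with the parent carrying each plasmid, all on one plate, photographed before and after. If the construct reduces invasion in the parent, the fusion or extra dosage is interfering.

Unless plasmid loss explains it, I'll clone once, using the untagged ORF with its full upstream region and about 300 bp downstream. Integrating that in single copy covers the first three causes together. If it still fails, I'll backcross the knockout and see whether the washing defect segregates with the deletion.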